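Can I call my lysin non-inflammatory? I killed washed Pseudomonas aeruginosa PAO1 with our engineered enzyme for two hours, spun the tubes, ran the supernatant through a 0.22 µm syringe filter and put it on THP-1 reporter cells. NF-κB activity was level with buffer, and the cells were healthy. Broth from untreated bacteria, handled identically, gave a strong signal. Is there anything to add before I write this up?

Test it unfiltered first. Filtration can wipe out a severalfold response, possibly because lysin clumps the stimulatory debris. Your broth control lacks lysin, so it cannot exclude this.

Split a fresh preparation and filter only half. Plate 100 µL of each half with residual lysin neutralized, and require no colonies after at least a night at 37°C. If anything grows, treat harder. Then assay both side by side, and trust the unfiltered result if the filtrate reads lower. The effect has little documentation, so this pairing is how you learn whether your enzyme shows it.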